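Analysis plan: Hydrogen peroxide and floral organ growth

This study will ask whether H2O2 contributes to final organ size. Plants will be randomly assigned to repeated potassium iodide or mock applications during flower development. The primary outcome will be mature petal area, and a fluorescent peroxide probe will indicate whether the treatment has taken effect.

Superoxide will also be measured, because iodide shifts its staining in directions that differ between laboratories. In Arabidopsis, staining increases in repeatedly treated petals (supported only by unquantified images of one probe) and decreases in pathogen-exposed or ROS-overproducing mutant roots.

Separate samples from several plants will receive dihydroethidium or CM-H2DCFDA and be imaged at fixed settings. Two-sided comparisons with mock will establish each signal's direction, and nitroblue tetrazolium will verify any superoxide shift. We will report area differences with both signals as iodide effects, without assigning them solely to H2O2 depletion.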